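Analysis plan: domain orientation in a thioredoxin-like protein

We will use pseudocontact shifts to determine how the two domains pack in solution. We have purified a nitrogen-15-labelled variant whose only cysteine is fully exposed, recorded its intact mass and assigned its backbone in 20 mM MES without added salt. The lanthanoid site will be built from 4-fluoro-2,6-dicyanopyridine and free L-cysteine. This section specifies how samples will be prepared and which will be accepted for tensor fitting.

The cysteine condensation will use both 0.5 M cysteine and 300 mM NaCl. Related cyanopyridine ligations suggest that millimolar cysteine in any neutral buffer would do, but this reaction is much slower. Even overnight, 10 mM cysteine can be expected to convert neither nitrile without salt and only one with it. The metal site requires both.

1. We will reduce the protein, remove the reductant, and incubate 50 µM protein with 250 µM 4-fluoro-2,6-dicyanopyridine overnight at pH 7.5 and 25 °C.
2. Excess reagent will be removed by exchange into 50 mM Tris-HCl, pH 7.5, with 300 mM NaCl.
3. Condensation will run for 30 minutes at 25 °C, with final concentrations of 50 µM protein, 0.5 M cysteine, 300 mM NaCl, 50 mM Tris-HCl and 10 mM TCEP, adjusted to pH 7.5. TCEP prevents cystine precipitation.
4. Samples will be accepted at 335 Da above the untagged mass. Gains of 127 or 231 Da indicate zero or one condensation. Either will prompt a check of salt and cysteine concentrations before we consider oxidation or longer incubation.
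5. Only accepted samples will enter the MES buffer. We will quantify them at 280 nm, adding 6850 M⁻¹ cm⁻¹ to the protein's extinction coefficient so that we do not overestimate the metal needed.
6. Paramagnetic and diamagnetic samples will each receive about 0.6 metal ions per tag, since substantially more can broaden signals and precipitate protein. Their chemical shift differences will supply the data for fitting.

The evidence for the salt effect is qualitative, and its size may differ between proteins. Charge screening is a plausible but untested explanation. If our protein needs gentler treatment, we will follow its mass over time at several salt and cysteine concentrations and select conditions that still convert both nitriles.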